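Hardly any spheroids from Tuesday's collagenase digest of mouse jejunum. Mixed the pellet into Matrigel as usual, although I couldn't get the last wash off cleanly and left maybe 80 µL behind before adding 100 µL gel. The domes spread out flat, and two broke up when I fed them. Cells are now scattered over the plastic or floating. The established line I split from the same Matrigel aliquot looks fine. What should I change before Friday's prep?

The leftover wash is almost certainly the problem. Adding 100 µL of gel to 80 µL of liquid gives about 55% Matrigel, which can spread and set too weakly to survive feeding. Your established line suggests the aliquot is fine.

On Friday, do the last spin in a 1.5 mL tube at 300 g for five minutes at 4°C. Remove most of the wash with a P1000, spin briefly again, and finish with a P200 and P10. Aim for under 10 µL left per 100 µL of gel. If you can't get there, add more gel to stay above 75%, about 250 µL for 80 µL of carryover. If the pellet is stringy and follows the tip, that is probably DNA, so add DNase I at about 0.1 mg/mL to the digest.

Mix on ice and plate 25 to 30 µL domes on a dry, prewarmed plate. Let them set for 15 to 20 minutes at 37°C, then run warm medium down the wall. Keep the remaining suspension on ice until a test dome has set, so you can still add gel.

If you're digesting adult wall left after EDTA crypt release, even firm domes often give few spheroids, and letting the cells attach first can help. In that case, seed half in liquid medium on set Matrigel for an hour at 37°C, remove the liquid, cover with more gel and compare with your domes.

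If firm domes also slump or dissolve over the next few days, suspect enzyme carryover and add two large cold washes next time. Meanwhile, spin down any bright floating clusters from Tuesday and re-embed them today, as some may still grow.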